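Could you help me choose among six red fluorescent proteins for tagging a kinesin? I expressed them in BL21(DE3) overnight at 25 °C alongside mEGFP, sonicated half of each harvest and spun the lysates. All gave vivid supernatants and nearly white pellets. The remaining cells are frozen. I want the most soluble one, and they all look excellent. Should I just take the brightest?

Extract the frozen cells with mild detergent, without sonicating. Aggregated protein can still fluoresce, and sonication can scatter it into the supernatant, so your six remain unranked.

Rock cells in B-PER (4 mL per gram) for 15 minutes at room temperature, then spin above 20,000 × g for 10 minutes. Resuspend each pellet to its supernatant's volume and rank by background-subtracted fluorescence: supernatant/(supernatant + pellet).

Labs report mixed results, and the evidence is informal, so check against your sonicated halves. If mEGFP extracts fully both ways, suspect aggregation in any candidate that needs sonication.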